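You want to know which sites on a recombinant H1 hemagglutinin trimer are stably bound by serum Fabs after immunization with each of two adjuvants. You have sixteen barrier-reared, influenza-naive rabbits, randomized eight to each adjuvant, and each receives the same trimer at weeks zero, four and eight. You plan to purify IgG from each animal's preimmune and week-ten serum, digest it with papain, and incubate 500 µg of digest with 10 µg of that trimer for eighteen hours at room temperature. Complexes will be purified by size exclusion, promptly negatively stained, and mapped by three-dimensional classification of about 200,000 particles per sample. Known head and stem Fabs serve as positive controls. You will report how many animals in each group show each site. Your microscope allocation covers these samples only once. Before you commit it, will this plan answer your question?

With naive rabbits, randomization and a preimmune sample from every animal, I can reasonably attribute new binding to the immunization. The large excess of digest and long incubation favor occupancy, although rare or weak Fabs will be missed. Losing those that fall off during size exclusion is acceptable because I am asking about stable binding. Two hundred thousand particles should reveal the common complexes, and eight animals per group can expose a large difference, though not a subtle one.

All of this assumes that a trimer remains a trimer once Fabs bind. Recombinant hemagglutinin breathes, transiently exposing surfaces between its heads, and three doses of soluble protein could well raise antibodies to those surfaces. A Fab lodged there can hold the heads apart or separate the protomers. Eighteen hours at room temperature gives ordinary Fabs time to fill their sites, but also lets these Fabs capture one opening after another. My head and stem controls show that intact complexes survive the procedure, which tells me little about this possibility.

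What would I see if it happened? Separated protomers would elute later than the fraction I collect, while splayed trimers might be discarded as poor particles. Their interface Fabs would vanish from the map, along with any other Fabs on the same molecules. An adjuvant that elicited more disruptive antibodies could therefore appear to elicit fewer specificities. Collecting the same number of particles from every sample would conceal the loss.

The chromatograms would not conceal it, however, and I will have one for every sample before any grid reaches the microscope. Breakup extensive enough to empty an animal's map should leave little material where trimers and their complexes elute. Does a smaller loss affect what I set out to learn? I am asking which sites are stably bound on this trimer, and scoring each as detected or undetected in each animal. A Fab that dismantles the trimer falls outside that question, and losing a minority of molecules still leaves the common complexes well represented among 200,000 particles. Nothing I know about this preparation suggests that it is unusually fragile.

The choice of antigen is also sound. These rabbits have met no other hemagglutinin, so there are no recalled antibodies that might prefer an older strain, and the protein I map on is the one that raised the response.

The plan answers my question, and I will commit the allocation as designed. I will look over each size exclusion trace as I collect the peak, and report the counts as sites detectably and stably bound under these conditions.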